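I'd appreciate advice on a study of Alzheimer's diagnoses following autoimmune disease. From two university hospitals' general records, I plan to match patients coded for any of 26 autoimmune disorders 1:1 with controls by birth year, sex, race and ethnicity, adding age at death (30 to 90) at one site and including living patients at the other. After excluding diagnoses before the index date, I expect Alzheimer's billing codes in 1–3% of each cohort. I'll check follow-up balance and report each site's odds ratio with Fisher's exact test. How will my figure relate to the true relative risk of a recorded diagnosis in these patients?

I'll start with the gap between odds and risk. The odds ratio equals the relative risk multiplied by (1 − control risk)/(1 − exposed risk). Risks of 3% and 2% give a relative risk of 1.50 and an odds ratio of 1.52. Even 3% against 1% gives only 3.06 in place of 3.00.

Next I ask what else differs between the cohorts. Autoimmune patients probably attend more often, so missed Alzheimer's diagnoses won't cancel between groups. That could matter considerably for a claim about the underlying disease. But the target here is a recorded diagnosis in these patients, and extra recording is part of that quantity. Unequal observation time would also affect interpretation, though the planned follow-up check addresses it, provided controls have a comparable index date and the same exclusion of earlier diagnoses.

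I also wonder about ignoring the pairing. With 1:1 matching on exposure, the pooled table still gives each cohort's risk directly. Fisher's test may be slightly conservative, but with an outcome this rare, I expect little correlation within pairs and little effect on inference.

So I expect each site's odds ratio to closely approximate its relative risk of a recorded Alzheimer's diagnosis, lying further from 1 by about 2% of its value at most, apart from sampling error. I'd keep the sites separate as planned, since one describes deceased patients and the other includes people still at risk.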